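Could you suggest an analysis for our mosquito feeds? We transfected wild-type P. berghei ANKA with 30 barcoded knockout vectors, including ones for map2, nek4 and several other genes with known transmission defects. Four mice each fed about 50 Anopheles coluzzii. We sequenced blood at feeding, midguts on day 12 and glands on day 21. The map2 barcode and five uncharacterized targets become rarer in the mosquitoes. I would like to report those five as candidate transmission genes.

Your vectors went into wild-type parasites, which makes map2 just one target among thirty. Trouble arises when Δmap2 is the shared background used to make every mutant female-only. Any effect it has after fertilization then accompanies every target, and you would test whether its barcode holds at half the reads through the mosquito. Your mutants share no such deletion and carry one barcode apiece, so there is no 50% expectation and no line to replace.

Use the standard analysis. Convert counts to frequencies within each sample, and divide each midgut and gland frequency by that in the mouse that fed the cage. Look for agreement across the four feeds, setting aside mutants that began below about 1%. Check that your known transmission mutants are depleted. A decline in map2 fits its inability to make male gametes.

If your five targets fall consistently, report them as candidates and confirm them with clonal knockouts. Avoid calling the unchanged genes dispensable, because mating within the pool can supply an intact allele.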